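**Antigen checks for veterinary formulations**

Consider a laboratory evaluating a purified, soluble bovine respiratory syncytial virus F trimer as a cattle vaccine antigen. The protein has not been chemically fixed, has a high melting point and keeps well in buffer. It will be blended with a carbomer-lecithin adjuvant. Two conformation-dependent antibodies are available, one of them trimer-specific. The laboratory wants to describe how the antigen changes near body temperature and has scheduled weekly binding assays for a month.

The important detail is the carbomer-lecithin. At 37°C it can wipe out detectable binding to heat-stable, unfixed HIV Env trimers within three days, taking quaternary and receptor-site epitopes together, while saponin leaves about half after a week. Whether F behaves similarly is uncertain, but weekly assays could miss its entire decline. First test the blend at 0, 2, 6, 12, 24, 48 and 72 hours beside a buffer control. Compare each antibody with its own untreated starting signal, because both may vanish, and confirm losses on native gels.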